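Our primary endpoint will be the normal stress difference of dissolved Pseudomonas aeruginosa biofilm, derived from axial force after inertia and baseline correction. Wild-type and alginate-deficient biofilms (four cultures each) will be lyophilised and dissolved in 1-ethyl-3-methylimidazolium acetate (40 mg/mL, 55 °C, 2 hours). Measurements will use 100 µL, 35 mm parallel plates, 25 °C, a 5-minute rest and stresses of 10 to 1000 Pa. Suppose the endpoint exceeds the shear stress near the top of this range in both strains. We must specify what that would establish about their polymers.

Lyophilisation carries essentially all the nonvolatile biofilm into the solvent, including cells. The first question is therefore where the stress-bearing polymer originates. Warm ionic liquid may release intracellular material as well as dissolve matrix. If DNA makes up a few percent of dry mass, complete release would give roughly 1 mg/mL, enough for very long chains to contribute elasticity. Dissolution also disrupts native associations, and any undissolved polymer contributes little. These points restrict claims about the intact matrix, but they do not undermine a claim about the polymers in solution.

On loading, 100 µL beneath a 35 mm plate fills a gap of about 0.1 mm. The axial force yields N1 minus N2, usually close to N1 for polymer solutions, and 1000 Pa corresponds to roughly 0.25 to 0.4 N, well above ordinary transducer resolution. Capillary force can be comparable at this gap, but its static part is removed with the baseline, and inertia is also corrected. A false result would require a large change in the meniscus or substantial lift from misaligned plates. Neither is the likeliest explanation with an aligned instrument and an intact sample edge, and a Newtonian blank of similar viscosity would reveal such an instrumental contribution.

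A normal stress difference exceeding the shear stress would thus establish that both solutions are strongly elastic at those stresses, as expected when long, flexible polymers or their assemblies are stretched faster than they relax. Its presence in the deficient strain would show that alginate is not required for this behaviour. It would not identify the responsible polymer, establish its extracellular origin, or show that alginate contributes nothing, and the conclusion should be specified for dissolved biofilm at 40 mg/mL.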